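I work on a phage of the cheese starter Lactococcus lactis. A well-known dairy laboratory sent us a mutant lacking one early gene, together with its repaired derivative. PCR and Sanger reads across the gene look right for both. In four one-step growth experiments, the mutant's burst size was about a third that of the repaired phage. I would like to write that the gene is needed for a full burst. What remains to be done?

Such stocks come from picked plaques and repeated passage, which can fix unintended mutations. Even a reputable laboratory's pair can be correct at the target yet differ by a dozen or more protein-altering changes elsewhere, whose effects every replicate repeats. Sequence the whole genomes of both lysates you assayed, align them to one reference, and compare their variants. If only the deletion separates them, attribute the smaller burst to it. Otherwise, rebuild the pair from one clone, resequence and remeasure. Meanwhile, report the difference, stating that other mutations have not been excluded.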